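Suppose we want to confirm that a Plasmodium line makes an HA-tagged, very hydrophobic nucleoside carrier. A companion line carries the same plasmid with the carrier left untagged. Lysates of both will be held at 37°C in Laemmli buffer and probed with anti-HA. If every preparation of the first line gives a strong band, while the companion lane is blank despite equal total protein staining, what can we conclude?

Start from how a band comes about. The parasite must make a protein bearing the epitope. That protein must survive preparation, enter the gel, transfer to the membrane and bind the antibody. Roughly:

Signal = amount of epitope-bearing protein × fraction surviving × fraction entering the gel × fraction transferred × detection efficiency.

A blank lane can result from any one factor being near zero, whereas a strong band requires all of them to be adequate.

This is why some blanks mislead. In Plasmodium lysates, a very hydrophobic protein can be undetectable after 37°C in sample buffer yet appear after room-temperature incubation, a finding based on bench experience with one protein. Aggregation or proteolysis might explain it by lowering one of the middle factors. The concern arises when a protein that ought to bind the antibody gives no band.

Now apply the expression to each lane.

First, take the tagged line. Its band is strong in every preparation, so enough of this very carrier survives, enters the gel and transfers after 37°C treatment. Neither aggregation nor proteolysis is hiding it, and it is well clear of the detection limit.

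Second, take the companion. Its carrier has no HA tag, so the first factor is zero. The expected carrier signal is zero at any incubation temperature, however much the parasite makes. This lane is the negative control, and it is behaving as one should.

Third, compare them. Total protein staining shows that similar amounts reached the membrane. A parasite protein that cross-reacted with anti-HA would appear in both lanes, so a band confined to the tagged line belongs to the tagged product.

Report that the first line expresses the HA-tagged carrier, show the companion lane as the specificity control, and continue preparing these samples at 37°C.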